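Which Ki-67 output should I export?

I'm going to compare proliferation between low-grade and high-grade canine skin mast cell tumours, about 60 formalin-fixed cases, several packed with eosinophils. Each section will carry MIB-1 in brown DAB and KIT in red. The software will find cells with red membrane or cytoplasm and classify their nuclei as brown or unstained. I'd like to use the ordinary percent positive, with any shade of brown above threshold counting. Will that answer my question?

The detail that matters is that your software scores nuclei only inside KIT-positive cells. That restricts the count to mast cells, so your ordinary percentage is the right output.

With MIB-1 and DAB alone, those eosinophil-rich cases would need more care. Granulocytes in these tumours can stain weakly, and some other inflammatory cells and reactive stromal cells label as well. A program counting every brown nucleus adds them to the tumour's score, whether it is expressed as a percentage or per unit area. In that setting you would check what was being counted and flag markedly inflamed tumours as unreliable.

In your design, a brown nucleus in a KIT-negative eosinophil or fibroblast never enters the numerator. Unstained bystanders stay out of the denominator too, so they cannot dilute the result. A pale brown nucleus in a red cell belongs to a mast cell, and keeping only the darkest nuclei would lose proliferating tumour cells that you want to measure.

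Here is the whole procedure.

1. Draw around the tumour on each scan, omitting ulcerated areas, adnexa, larger vessels and lymphoid follicles.
2. Separate the red, brown and counterstain signals, and detect the KIT-positive cells as you intend.
3. Apply one nuclear DAB threshold across both grades, accepting weak, moderate and strong staining alike.
4. For each tumour, calculate 100 × cells positive for both KIT and Ki-67 ÷ all KIT-positive cells.
5. If you also want density, divide the number of double-positive cells by the outlined area in mm².

The inflamed cases need no reliability flag on account of their infiltrate. Export the percentage for every tumour, including those full of eosinophils, and compare your two grades on it.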